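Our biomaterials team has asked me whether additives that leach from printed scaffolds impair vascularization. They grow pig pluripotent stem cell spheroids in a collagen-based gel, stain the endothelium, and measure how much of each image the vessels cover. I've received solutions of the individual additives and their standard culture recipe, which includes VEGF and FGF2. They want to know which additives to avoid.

Normally I'd use the standard recipe alone, but that could understate harm that shows mainly without supplements. These factors steer spheroids toward outward sprouting and away from internal assembly, with little change in final coverage. An additive could ruin one kind of growth and spare the other.

I'll test each additive with and without both factors, against vehicle in the matching medium, and flag damage in either. I can't assume this carries over to pig cells in collagen, so I'll check untreated networks and early sprouting first. If basal networks fail, I'll use the lowest supplementation that works.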